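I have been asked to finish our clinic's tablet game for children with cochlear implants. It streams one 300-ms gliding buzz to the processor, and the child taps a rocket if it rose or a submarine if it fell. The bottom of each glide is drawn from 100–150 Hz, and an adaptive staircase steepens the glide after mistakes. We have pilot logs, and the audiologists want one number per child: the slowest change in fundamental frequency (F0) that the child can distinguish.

A threshold read straight off this staircase could make a sensitive child look poor. Listeners partly answer "up" for high sounds and "down" for low ones, even when roving makes height useless. A steep fall starts very high, so it attracts the rocket, and the staircase responds by making it higher still. No constant bias term can repair that. I need an odd-one-out game in which all sounds in a trial share one range.

On each trial I will draw a base from 100–150 Hz and build rising and falling harmonic complexes between the base and base × 2^(rate × 0.3), with rate in octaves/s. A reference of random direction plays first, followed by its copy and its reversal in random order, with 300-ms gaps. The child taps whichever of the last two differed. Levels will vary by only ±3 dB, since odd loudness attracts taps.

Practice will run at 11 octaves/s until 16 of 20 are correct. After several failed blocks I will try 21, then stop, because steeper glides largely outrun temporal pitch. I will replace the staircase with shuffled rates doubling from 0.17 to 11, ten trials per rate and direction, then shift the range to bracket each child's transition. I expect thresholds around 2.5, widely scattered.

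I will fit Weibull functions of log rate separately to rising and falling targets, weighted by trial count. Children often plateau well below perfect, so my Gaussian priors will be loose: 50 ± 10% for the floor and 0 ± 30% for lapses. From the fits I will compute d′ = z(P_rising) + z(P_falling), with z the inverse normal, and report the rate at 0.77, stating that convention. Curves that never cross are unmeasurable.

These settings rest on limited evidence, so I will plot each direction's accuracy against base and rate in both games. Opposite slopes against base, or worsening steep falls, would reveal answering by height. Success at the new game will show discrimination without proving that children hear direction.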